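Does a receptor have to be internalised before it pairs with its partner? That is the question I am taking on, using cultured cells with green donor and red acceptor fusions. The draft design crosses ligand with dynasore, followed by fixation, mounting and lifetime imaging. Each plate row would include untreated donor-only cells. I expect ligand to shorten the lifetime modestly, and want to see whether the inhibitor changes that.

The choice of inhibitor matters more than anything else here. Dynasore treatment is known to add green and red fluorescence in rat MTLn3E cells with CXCR4-eGFP and CXCR4-TagRFP after fixation, permeabilisation, borohydride, rinsing and Mowiol mounting. The apparent lifetime loses about two thirds, while ligand-driven dimerisation takes off only about a tenth. The drug's own emission is the likely source, though an impurity or processing product is possible. That is reason enough to check my system, and untreated row references only handle drift.

First, I will switch to dynamin knockdown, keeping a different inhibitor as a reserve.

Second, that inhibitor and its vehicle each get cell-free, untransfected and donor-only wells, processed exactly like the samples. I will collect lifetimes and raw intensities in both channels before fixation and after mounting, watching for added light or a faster donor decay. Faint counts too: background with a third of the donor's lifetime, supplying 15% of the photons, imitates about 10% FRET.

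Third, I will not assume I can rescue a failed compound. A drug-treated donor reference may not correct it, because the background fraction depends on cell brightness. Washing, changed processing or background fitting earns trust only by bringing treated donor-only cells back to the vehicle lifetime.

Fourth, I will confirm that internalisation really is blocked.

Fifth, with clean blanks, I will calculate E = 1 − τDA/τD, taking τDA from cells with both tags and τD from donor-only cells in the same row.

Finally, if polarisers are available, I will excite the donor and measure acceptor anisotropy, r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), from the parallel and perpendicular intensities, with G correcting unequal detection. True FRET lowers both lifetime and r, whereas dynasore treatment raises r. Disagreement suggests some artefact and sends me looking for glow between cells, although agreement cannot exclude weak contamination.

Dynasore comes out of the design, and I will order the knockdown reagents.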